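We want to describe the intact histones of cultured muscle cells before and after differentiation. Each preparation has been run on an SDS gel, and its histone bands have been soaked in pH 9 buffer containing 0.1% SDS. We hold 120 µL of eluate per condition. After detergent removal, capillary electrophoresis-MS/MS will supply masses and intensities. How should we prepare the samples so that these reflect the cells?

A peak's intensity depends on starting abundance multiplied by recovery, while its mass includes anything attached during handling. Cleanup must therefore keep every histone family and attach nothing.

Direct acetone precipitation can fail both requirements. It favors small H4 and may leave no detectable H1. In base, acetone also probably condenses into reactive products, splitting a protein of mass M among M, M + 98, M + 196 Da and so on. Cold and speed leave the base present, so neither assures protection.

It follows that acidification should precede any acetone. Trichloroacetic acid (TCA) both acidifies and precipitates, keeping H1 in a redissolvable pellet. For 25% TCA from 100% (w/v) stock, v/(120 + v) = 0.25, so v = 40 µL.

Add that dropwise, chill on ice for 30 minutes, and centrifuge. Wash twice with cold acetone, air-dry, dissolve in water, and vacuum-dry before introducing basic buffer.

The mechanism is unproven, so verify masses with a five-histone standard. Since TCA favors H1, also divide each family's measured amount by its fractional recovery.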